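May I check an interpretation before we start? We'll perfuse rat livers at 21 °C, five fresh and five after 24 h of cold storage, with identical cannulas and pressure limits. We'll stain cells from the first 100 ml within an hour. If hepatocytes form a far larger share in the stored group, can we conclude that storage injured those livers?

Perfusion itself might dislodge cells, but both groups face the same cannulas and pressure limits. Early counts of intact cells do have a weakness, in that extreme damage may destroy cells or delay their release. That is possibly why 72 h livers score below 24 h livers in first effluent, and need ranking from recirculated perfusate.

The reversal requires a severely injured group, however, and your longest storage is 24 h. Under your conditions, first effluent separates the two groups clearly and in the right direction, with almost no hepatocytes from fresh organs and a share of roughly two fifths from stored ones. Collect the first 100 ml as planned, and read that rise as evidence of storage injury.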